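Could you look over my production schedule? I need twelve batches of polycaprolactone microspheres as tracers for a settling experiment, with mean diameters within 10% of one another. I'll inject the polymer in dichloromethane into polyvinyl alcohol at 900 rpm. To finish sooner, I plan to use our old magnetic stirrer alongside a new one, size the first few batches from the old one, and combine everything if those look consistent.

Consistent batches from the old stirrer won't tell you what the new one makes. PEG-PLGA particles can differ in mean diameter by around a third between stirrers showing the same rpm. Nobody has pinned down why, and with only two models behind that figure, you'll have to find out directly whether polycaprolactone on your equipment behaves similarly.

Use your first six batches for this, and keep them in separate vials. Make three on each stirrer at 900 rpm with the same bar, vessel and needle. Note the true bar speed and the bath temperature each time, so that a slow or warm unit shows up. Size at least 200 spheres per batch and calculate each batch's mean. Then look at how much those means scatter within each stirrer and how far apart the two stirrers' averages lie.

If both figures are comfortably below your 10% tolerance, carry on with both units and combine the product. If the gap approaches or exceeds it, set one unit's batches aside and complete all twelve on the other.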